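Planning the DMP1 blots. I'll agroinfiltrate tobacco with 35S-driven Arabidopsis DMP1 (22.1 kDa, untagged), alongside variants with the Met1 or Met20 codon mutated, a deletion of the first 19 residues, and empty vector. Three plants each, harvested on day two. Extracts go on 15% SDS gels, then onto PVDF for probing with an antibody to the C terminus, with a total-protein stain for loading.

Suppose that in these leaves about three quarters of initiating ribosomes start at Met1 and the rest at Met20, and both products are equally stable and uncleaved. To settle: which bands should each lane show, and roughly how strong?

Take 100 ribosomes initiating on the wild-type message. Seventy-five start at Met1 and make the 22.1 kDa protein, while 25 scan past and start at Met20. Losing 19 residues removes roughly 2 kDa, giving about 20 kDa. Both products retain the C-terminal epitope, so signal follows molecule number.

Mutating Met1 does not discard its 75 ribosomes. They continue scanning and can start at Met20, as they also can in the deletion. Some could bypass Met20 if its context is weak, so full recovery is an approximation. Mutating Met20 has no reciprocal effect, because ribosomes that have passed Met1 do not return to it.

With degradation and cleavage excluded, the remaining losses are in extraction and transfer. DMP1 is a membrane protein and could be left in a pellet or aggregate on boiling, which calls for SDS extraction with gentle warming. Small proteins can also pass through PVDF, making 0.2 µm pores sensible. Both forms share their membrane spans and are similar in size, so these losses should barely alter their ratio. A 15% gel should resolve them.

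Assuming comparable transcript levels, wild type should show a doublet at about 22 and 20 kDa, with intensities of roughly 75 and 25. The Met20 mutant should show only the upper band, at about 75. The Met1 mutant and the deletion should each show only the lower band, approaching 100, or up to about four times the wild-type lower band. Empty vector should show neither.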